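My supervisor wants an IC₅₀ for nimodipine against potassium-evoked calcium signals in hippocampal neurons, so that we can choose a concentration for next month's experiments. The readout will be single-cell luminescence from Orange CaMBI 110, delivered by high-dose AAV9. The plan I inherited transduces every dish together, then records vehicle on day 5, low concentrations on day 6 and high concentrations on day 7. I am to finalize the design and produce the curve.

The curve will only mean something if the sensor works equally well at every concentration, and this calendar threatens that. Overexpressed CaMBI 110 collects into puncta, potentially in much of the culture by day 5. Such cells fluoresce but are nearly dark in luminescence and unresponsive. With the highest concentrations recorded last, failing sensor would pass for drug inhibition.

I'll therefore stagger transductions so that every session, including backups, falls on day 4, and put vehicle and a spread of concentrations in each.

Day 4 is a starting estimate with little evidence behind it. I'll score puncta by high-magnification fluorescence every day from day 3, and release a batch once it looks diffuse and an untreated sister dish luminesces more on depolarization. A dim batch earns another day only if it is still diffuse. A punctate batch gets replaced, with earlier imaging or a trial of less virus.

For acquisition I'll take 2-second exposures with 2×2 binning through a high-aperture 40× lens, without an emission filter, in 100 µM furimazine. The stimulus will be about 30 mM final potassium.

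Exclusion has to rest on appearance, before I see responses. Discarding flat traces would also discard real drug block. I'll remove punctate cells and report the fraction at each concentration.

To handle substrate consumption, I'll keep runs short and fit each cell's unstimulated frames with B(t) = (B₀ − P)exp(−kt) + P, where B₀ is the initial brightness, P the plateau and k the decay rate. From background-subtracted light L, I get the response as L(t)/B(t) − 1.

Vehicle cells should brighten modestly, given a full sensor range of perhaps threefold, and a calcium-insensitive luciferase should stay almost unchanged. Only then will I normalize dish means to same-session vehicle and fit the inhibition curve. If staggering is impractical, I'll consider BRIC with diphenylterazine for more scheduling freedom.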